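Dear colleague,

A plate of isolated leaf cells spends the night in a dark cupboard. By morning, a tagged protein that belongs in the chloroplast's internal membranes may be sitting in the fluid around them, probably because insertion needs the proton gradient that light creates. I keep this example in mind because it shows that a cell can finish making something and leave its delivery incomplete. Now to your plan.

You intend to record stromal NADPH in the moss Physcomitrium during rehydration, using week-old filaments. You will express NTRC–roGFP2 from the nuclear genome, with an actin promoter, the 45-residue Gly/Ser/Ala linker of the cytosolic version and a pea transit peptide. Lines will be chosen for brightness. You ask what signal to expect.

Brightness will establish production, but your protein has a journey to complete too, across the chloroplast envelope. I suspect that it will remain outside. Your best lines might then give cytosolic traces, or suggest that the stroma hardly responds.

I wouldn't look to illumination for the cure here. For unexplained reasons, this fusion fails to accumulate in plant chloroplasts or human mitochondria with a 45-residue linker, while 30 residues allows both and preserves the NADPH response. That evidence is qualitative, and moss may differ. Please build the 30-residue version before trying other transit peptides or linker compositions, and keep your original for comparison. Image both against chlorophyll, where a delivered sensor should fill the chloroplasts. Choose your lines on that pattern and on their response to altered NADPH supply.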